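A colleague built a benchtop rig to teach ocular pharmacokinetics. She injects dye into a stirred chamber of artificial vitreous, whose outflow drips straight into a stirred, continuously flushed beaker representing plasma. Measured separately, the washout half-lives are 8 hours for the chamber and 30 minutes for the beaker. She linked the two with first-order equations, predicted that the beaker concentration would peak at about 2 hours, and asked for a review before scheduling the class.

Curves like hers arise when one well-mixed vessel empties into another: the second concentration climbs until dye leaves as fast as it enters.

In a living eye, that description can fail. Drug leaving the vitreous may pass through a slow intermediate stage, giving a later, lower plasma peak that calls for a transit compartment. The evidence is limited and differs among labs, so anyone working in animals should check with early and late blood samples.

Her chamber, however, drips straight into the beaker. The dye has nowhere to wait, so departure and arrival are effectively the same event, and her direct model is right.

The rates are k1 = ln(2)/8 = 0.087 per hour for the chamber and ke = ln(2)/0.5 = 1.39 per hour for the beaker. For beaker volume V:

Concentration = Dose·k1·[exp(−k1·t) − exp(−ke·t)]/[V·(ke − k1)]

The peak falls at ln(ke/k1)/(ke − k1), or about 2.1 hours. She can schedule the class as planned, with readings on both sides of that time.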